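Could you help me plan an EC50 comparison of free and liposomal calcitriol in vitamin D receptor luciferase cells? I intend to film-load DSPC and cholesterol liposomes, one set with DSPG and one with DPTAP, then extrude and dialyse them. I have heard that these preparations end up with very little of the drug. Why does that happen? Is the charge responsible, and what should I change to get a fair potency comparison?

The main phospholipid is responsible. With either charged lipid, the DSPC formulation retains roughly 2% of its calcitriol, while the DOPC version retains roughly 60% with similar size and zeta potential. How the phospholipid does this has not been settled. The closely packed saturated chains of DSPC may leave little room for the drug, or drug and lipid may be lost together, perhaps on the extrusion filter. The substitution helps in either case.

For your comparison, plotting DSPC doses from the amount added would inflate the liposomal EC50 about fiftyfold. Even DOPC would look about 1.7 times less potent than it is, so you need an assay as well as the new lipid.

1. Add 150 µg calcitriol in ethanol to about 3 mg of lipid made up of DOPC, cholesterol and either DSPG or DPTAP. Dry the film and hydrate it, then set aside a sample.
2. Extrude, and dialyse overnight against 400 mL of 10 mM phosphate buffer, pH 7.4, using a 100 kDa cutoff.
3. Quantify calcitriol in the saved sample and the finished stock by reversed-phase chromatography at 252 nm. Divide the final concentration by the initial one and multiply by 100 to obtain percentage loading.
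4. Measure lipid, and check that the cells tolerate the lipid and stock volume needed at the top of the curve. If a DOPC stock is too weak, assay the filter and dialysate to trace the loss.
5. Build each dilution series from its measured content, reassaying any stock that has been stored. Run free calcitriol, solvent and lipid-matched empty liposomes alongside.
6. Confirm that the DOPC stocks activate the reporter, then fit the curves. Drug might escape into the medium, so interpret each EC50 as describing the preparation as a whole.

Prepare both charge variants with DOPC, and compare their EC50 values on an axis of measured calcitriol.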